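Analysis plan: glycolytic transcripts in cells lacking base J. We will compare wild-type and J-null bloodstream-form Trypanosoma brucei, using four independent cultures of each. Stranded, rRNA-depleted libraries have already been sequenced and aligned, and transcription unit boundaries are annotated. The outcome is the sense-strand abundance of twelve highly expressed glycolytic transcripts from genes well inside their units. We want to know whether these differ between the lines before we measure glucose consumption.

The existing libraries are sufficient. Matching poly(A) libraries would be needed to find antisense peaks at termination sites after J loss, because the high antisense background in depleted RNA probably conceals them. Our outcome is abundant sense RNA, which stranded counting separates from that background and which both preparations cover similarly.

We will therefore count sense reads for all genes, normalize library sizes genome-wide, and fit a standard negative binomial model. We will report fold changes and adjusted p-values for the twelve transcripts as steady-state abundance in depleted RNA.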